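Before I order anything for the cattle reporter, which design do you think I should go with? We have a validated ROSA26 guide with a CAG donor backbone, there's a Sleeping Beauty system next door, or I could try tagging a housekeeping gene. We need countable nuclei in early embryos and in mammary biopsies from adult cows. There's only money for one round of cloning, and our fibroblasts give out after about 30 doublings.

Go with the housekeeping gene, knocking IRES-H2B-EGFP into the ACTB 3′ UTR, which should be amply bright. Pigs with CAG-driven H2B-EGFP can look normal at birth yet develop severe neurodegeneration months later, probably from excess fusion protein. The risk in cattle or from one copy at ROSA26 is unknown, but I wouldn't stake your only cloning round on it. Keep ROSA26 and CAG as the fallback, with NLS-EGFP instead. Sleeping Beauty comes last, since its insertions vary and segregate.

Use a promoterless donor with 1 kb arms and no intact guide site, preserving actin's coding sequence, stop codon and polyadenylation signal.

Growing one cell to a million takes 20 doublings, so target the earliest passage, sort once around day four and freeze early. Check both junctions, copy number and karyotype, then use two or three evenly labeled heterozygous clones for nuclear transfer. Monitor gait into adulthood, since healthy cells and calves don't establish safety.

Test the knock-in in bovine mammary epithelial cells first. Also expect little new signal before genome activation at the 8 to 16 cell stage, so earlier counts in fertilized embryos will need oocytes from carrier cows or injected H2B reporter mRNA. And confirm that your fibroblasts are female.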